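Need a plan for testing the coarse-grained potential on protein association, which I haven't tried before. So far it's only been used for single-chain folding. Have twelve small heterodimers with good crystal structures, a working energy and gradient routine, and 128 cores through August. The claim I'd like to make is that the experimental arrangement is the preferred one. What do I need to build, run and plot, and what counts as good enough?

I'd run global rigid-body docking with replica exchange and ask whether anything beats the equally minimised native. Short random-start searches can miss deeper wrong basins, flattering a native that starts inside its own.

1. Build a six-degree-of-freedom minimiser, summing your gradients into forces and torques, and check it against finite differences. Add random orientations, sliding into contact, unbiased Monte Carlo moves and temperature swaps.
2. Minimise each crystal arrangement first. Drift beyond about 2 Å interface RMSD suggests trouble with bead sizes or contact terms.
3. Run 1,000 local starts per complex, perturbed by about 3 Å and 8 degrees.
4. Run four independent, randomly started simulations, timing a pilot first. Try five million steps and three temperatures spanning mostly bound to mostly unbound, adjusting for about 25% swap acceptance. Restrain centre separation beyond the summed maximum radii plus 8 Å. Save every 1,000 steps and identically refine poses from the two colder levels.
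5. Plot interaction energy against interface RMSD for each complex, colouring local and global runs separately and marking the minimised native.

Count a success when the clearly lowest cluster lies within about 2 to 3 Å and retains at least 30% of native contacts. Replicas must also repeatedly bind and unbind, and independent runs must populate the same basins. Fix these criteria beforehand. Eight of twelve would be a strong first result, though the claim holds provisionally, only for the successes and for bound conformations.

If natives score best but global runs miss them, call it inconclusive and sample more. If wrong poses win, the potential is at fault, and folding potentials may simply reward the largest interface, so compare against ranking by contact count. Any retuning needs separate test complexes. To claim thermodynamic preference, compare basin populations before minimisation.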